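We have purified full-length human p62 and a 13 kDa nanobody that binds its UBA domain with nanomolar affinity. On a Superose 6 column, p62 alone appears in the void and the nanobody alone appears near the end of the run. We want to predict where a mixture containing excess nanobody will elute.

Elution reflects particle size. With n subunits of mass M, each carrying one nanobody, particle mass is n × (M + 13 kDa). Predicting void elution assumes that n stays fixed. Binding multiplies subunit mass by only about 1.3, so a severalfold fall in n dominates.

One UBA nanobody disrupts oligomers despite intact PB1 domains, although others may not. Allow for much later elution: run the assembly-defective K7A/D69A mutant, collect everything, and seek full-length p62 near that reference on gels. A smaller n also means fewer clustered LC3-interacting motifs, so a derived degrader may require densely clustered cargo.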